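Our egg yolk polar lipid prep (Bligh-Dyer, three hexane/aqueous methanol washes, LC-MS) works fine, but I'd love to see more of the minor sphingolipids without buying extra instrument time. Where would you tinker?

I'd add mild alkaline methanolysis, which removes the dominant PC and PE while sparing sphingolipids, letting you inject more yolk per run.

- Treat a dried aliquot with 1 mL of 0.1 M methanolic KOH for two hours at 37 °C. Neutralize with acetic acid, re-extract to remove salt, and try five times the usual concentration, watching for overload. You'll lose any O-acylated sphingolipids.
- Check your hexane washes for ceramides, since wetter methanol pushes them there and each wash takes more. Try about 2% water and fewer washes, or back-extract twice with fresh 98% methanol. Recheck triglyceride carryover, as yolk may need more cleanup.
- If you want gangliosides or sphingosine-1-phosphate, recover them from the Bligh-Dyer upper phase on a C18 cartridge.

Add standards before extraction, and keep some untreated extract for phospholipids. If you acquire data-dependent MS/MS, a sphingolipid inclusion list also helps without lengthening the run.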